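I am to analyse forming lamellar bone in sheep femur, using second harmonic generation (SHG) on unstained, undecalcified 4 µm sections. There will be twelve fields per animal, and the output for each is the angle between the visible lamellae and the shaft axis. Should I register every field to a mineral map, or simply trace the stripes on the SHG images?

These fields span material at different stages of maturity, and a signal sensitive to both organisation and surroundings can change across them without tracking the amount present. On forming surfaces, deep osteoid can outshine mature bone despite having far fewer fibrils, possibly because mineral dims SHG. If I had to name those regions, I would need a mineral map of the same section.

For that to mislead me, though, I must be turning brightness into fibril content or tissue identity. My output is an angle. A stripe runs the same way whether it is bright or dim, and showing the layout of collagen is a standard use of SHG. The bands in deep osteoid are also continuous with the bone lamellae.

I will use SHG alone, record the shaft axis on each section, and trace the stripes against it.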